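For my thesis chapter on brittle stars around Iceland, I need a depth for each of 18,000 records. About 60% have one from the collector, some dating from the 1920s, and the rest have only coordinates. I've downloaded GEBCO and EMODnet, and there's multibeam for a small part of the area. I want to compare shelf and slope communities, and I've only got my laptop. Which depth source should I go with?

Use the collector's depth where you have it, and fill the gaps from EMODnet, with GEBCO wherever coverage is missing. Even 1920s soundings are usually more trustworthy than grid depths at 1920s positions.

- Crop the grids and use extract in R's terra package, which a laptop handles easily. Convert to positive depths and record each source.
- Compare grid and collector depths where both exist to estimate the error. Inspect differences above about 20 m or 10%, whichever is larger, watching for fathoms (1.83 m). Keep records slightly below the gridded seabed, where many good bottom samples can fall. The share varies, so check yours, and separately count slope depths at shelf positions.
- Save the multibeam for checking steep sites with good positions.

Flag filled records whose position uncertainty spans your shelf boundary. Then repeat the comparison without them, and with collector depths alone. If the pattern holds, the depth source isn't driving it.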